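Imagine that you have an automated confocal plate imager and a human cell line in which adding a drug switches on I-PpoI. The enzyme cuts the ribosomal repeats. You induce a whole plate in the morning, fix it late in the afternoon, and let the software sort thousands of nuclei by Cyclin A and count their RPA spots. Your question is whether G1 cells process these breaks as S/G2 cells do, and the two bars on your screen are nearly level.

Now, would you judge a race from a photograph taken after everyone had finished? Thousands of nuclei give you small error bars, but they cannot tell you what happened before lunch. When this enzyme is delivered as mRNA, S/G2 cells have nucleolar RPA almost to themselves for two hours. G1 joins in at about four, and by six the difference may be gone.

So use the plate to sample time. Stagger the additions so that, at fixation, wells have had 0, 1, 2, 4 or 6 hours of induction. Your drug switch has its own kinetics, and even the mRNA timings have a narrow basis, so you must locate the window yourselves. Here is the rule to write down: compare at the first time when both classes are plainly damaged and S/G2 shows RPA above background.

How do you know they are damaged? Stain for γH2AX, and for the enzyme if you can, and require similar early cutting in both classes. Then look at your software's mask. It must cover the inside of the nucleolus and its edge, because foci can come before caps. Do not let it score a cap as resection.

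Next, let wells expressing inactive enzyme define what counts as positive. Your denominator is the damaged cells of one class at one time, and your numerator is those among them that pass the RPA threshold. Draw both curves. To show that you are measuring resection, inhibit MRE11 and look for a fall, and stain for RPA2 phosphorylated on serines 4 and 8.

Suppose the curves split and then rejoin. You have two things to report: prompt resection depends on stage, and G1 resects after long exposure. Why does it? Perhaps the enzyme keeps reopening repaired sites. Perhaps G1 is inherently slow. These curves cannot choose between those explanations.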